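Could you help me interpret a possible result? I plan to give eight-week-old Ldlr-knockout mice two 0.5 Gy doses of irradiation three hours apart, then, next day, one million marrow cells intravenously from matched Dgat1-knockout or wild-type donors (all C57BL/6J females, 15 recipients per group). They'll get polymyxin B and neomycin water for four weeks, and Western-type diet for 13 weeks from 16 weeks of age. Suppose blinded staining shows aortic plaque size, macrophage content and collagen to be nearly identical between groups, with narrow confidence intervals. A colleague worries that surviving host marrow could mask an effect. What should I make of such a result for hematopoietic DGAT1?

Marrow transplantation as a test of hematopoietic gene function was developed in lethally irradiated mice, typically given roughly 9 to 11 Gy in total. It relies on the host's stem cells being destroyed, so that a small graft supplies nearly all subsequent blood cells. Two doses of 0.5 Gy total only 1 Gy, about a tenth of that. Ldlr deficiency confers no special radiosensitivity, so these recipients would retain much of their stem cell pool and recover largely from their own marrow.

The question is then whether the graft could compete. One million donor cells are being added to an animal that normally holds a few hundred million marrow cells. Matched donors avoid rejection, but gain little competitive advantage, and there is no reason to expect Dgat1 loss to supply a large one. As a rough estimate, donor cells would contribute a few percent of circulating monocytes, possibly less. The eight weeks before the diet would not correct this, because surviving host stem cells keep producing cells too.

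That dilution is enough to decide the outcome. If complete replacement changed plaque size by 40%, then 5% chimerism would give about a 2% change, assuming proportionality. Plaque macrophages in both groups would overwhelmingly carry normal DGAT1, and narrow confidence intervals would only show precisely that two nearly identical groups are alike.

The colleague is therefore right: the result would say essentially nothing about hematopoietic DGAT1. The dose should first be checked for a decimal error, since two doses of 5 Gy would be conventional. The experiment needs myeloablative conditioning of about that size, with high donor myeloid chimerism, ideally above 90%, confirmed before the diet by quantitative genotyping of blood cells or a CD45 congenic marker. Only then would matching plaques argue against a substantial net role in this model.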